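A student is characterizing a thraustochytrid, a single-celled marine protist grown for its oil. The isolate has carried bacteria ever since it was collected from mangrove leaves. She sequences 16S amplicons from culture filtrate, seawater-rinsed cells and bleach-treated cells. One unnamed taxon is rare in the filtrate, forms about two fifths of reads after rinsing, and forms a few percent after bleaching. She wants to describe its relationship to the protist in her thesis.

**Question 1. Does the decline show that the bacterium lives on the surface?**

It does not. Bleach depletes surface bacteria, but an internal symbiont can give the same pattern. The treatment may harm DNA inside the host, or the symbiont may reproduce inside while most of its cells are in an external stage. More replicates would simply reproduce either effect. The bleached value divided by the rinsed value is therefore not the internal proportion. This warning rests on slight evidence from algae, and the DNA damage has not been demonstrated, so she must check her own host directly and cannot apply a correction.

**Question 2. What work would establish where it lives?**

She should first compare rinsed cells with filtrate to support association. Next she should place the sequence phylogenetically, since belonging to an obligately intracellular lineage would favor internal replication, and use 18S sequencing to look for other possible hosts.

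The decisive evidence comes from fluorescence in situ hybridization (FISH) with a taxon-specific probe and an antisense control. Orthogonal views through confocal stacks separate bacteria in the cell from those on its wall. Transmission electron microscopy provides confirmation where available.

She should sample throughout growth, because abundance can change severalfold, and inspect many cells, because a taxon that dominates reads can be sparse. Digital PCR and FISH flow cytometry give the load, including attached bacteria:

Bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive).

**Question 3. What should the thesis say if she cannot obtain images?**

It should state both percentages and describe the taxon as closely associated, with unresolved location. It should list surface attachment, internal residence with an extracellular stage, and treatment-related loss of internal DNA as compatible explanations. Neither "epibiont" nor "predominantly external" is justified, and the decline does not support "endosymbiont" either.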